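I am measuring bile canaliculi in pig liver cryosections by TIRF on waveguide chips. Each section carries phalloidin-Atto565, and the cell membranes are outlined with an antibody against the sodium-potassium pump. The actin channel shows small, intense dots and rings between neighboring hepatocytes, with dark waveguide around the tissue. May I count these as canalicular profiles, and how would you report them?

Go ahead and count them. Dense actin spots on a waveguide are suspect when phalloidin has shared a section with a CellMask dye. Your membrane marker is an antibody, which combines cleanly with phalloidin, and your dots lie where actin-rich canaliculi belong. Subtract local background, apply one threshold rule throughout, and count the profiles lying between adjacent hepatocytes, using the antibody outlines as your guide. Check a few fields by eye, then report profiles per unit tissue area for each animal. Your present sections will serve without restaining.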